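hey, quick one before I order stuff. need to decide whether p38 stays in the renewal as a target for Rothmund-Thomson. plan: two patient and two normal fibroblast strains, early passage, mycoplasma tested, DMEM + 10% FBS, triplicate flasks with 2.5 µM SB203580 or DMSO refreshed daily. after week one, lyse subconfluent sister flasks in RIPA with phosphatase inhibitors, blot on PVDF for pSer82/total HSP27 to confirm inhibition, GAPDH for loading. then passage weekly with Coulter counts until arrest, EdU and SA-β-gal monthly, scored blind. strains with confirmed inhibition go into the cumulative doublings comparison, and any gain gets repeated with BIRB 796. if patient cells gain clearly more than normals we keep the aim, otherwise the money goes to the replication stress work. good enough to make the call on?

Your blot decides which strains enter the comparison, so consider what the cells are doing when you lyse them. After a week in drug, is their HSP27 phosphorylation still governed by p38? The signal passes through MK2, and other kinases can reach Ser82. That only raises a doubt. What has been found in experiments on Rothmund-Thomson fibroblasts, albeit few strains, is that the band can persist with p38 blocked, even though it falls in normals. You could exclude both patient strains and drop the aim by mistake.

One extra blot of the same lysates should settle it. Order a total MK2 antibody and look for a doublet at 45–50 kDa in each DMSO lane. If drug removes the upper, activated band and leaves the lower, inhibition worked, regardless of HSP27. If the upper band persists, check the drug and dosing. If DMSO shows no doublet, the blot is inconclusive and is no reason to exclude that strain. Stay at 2.5 µM and make loss of that band your entry rule.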